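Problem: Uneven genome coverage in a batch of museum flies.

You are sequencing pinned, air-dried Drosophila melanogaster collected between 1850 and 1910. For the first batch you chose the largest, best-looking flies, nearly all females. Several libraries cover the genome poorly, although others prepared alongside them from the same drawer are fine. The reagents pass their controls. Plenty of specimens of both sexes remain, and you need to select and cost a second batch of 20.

Likely cause: The telling detail is that the flies were picked for size. Large females start with more DNA but appear to keep it less well, perhaps because decay continues until the body has dried through. Sharing a drawer afterward does not erase that early loss, so choosing still bigger flies is unlikely to help. Males weigh only about 1 mg alive, yet can give good genomes at this age.

Remedy: Fill the second batch with males, adding females only if one X copy at half depth is inadequate.

Forecast weak libraries by adding a tenth of the male count to between a third and a half of the female count. For 14 males and 6 females, allow for about four, and attach most of the spare budget to the females. The oldest females may fare worse than this.

Digest each undissected fly for two hours in lysis buffer containing proteinase K, at 56°C with no agitation. Paired 50 bp reads suit the expected inserts of roughly 50 bp. Screen at low depth, then reapportion sequencing by insert length, mapped fraction and duplication. Insert length is a better guide to breadth than to depth.

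In both batches, flag finished genomes with depth below 10× or breadth below 80%. Resequence only those that still hold unique molecules. For any that remain poor, record the most frequent base at each position as a single allele. This salvages most of them.

Verification: Confirm each fly's sex by dividing X depth by autosomal depth, which gives about 0.5 for males and 1 for females. Inspect singletons too. An A/T share of about 60% or more, against roughly 55% in modern flies, suggests deamination, so remove them from analyses that depend on rare variants.

Caution: Support for this diagnosis is modest, and reports conflict. Test it by comparing autosomal quality between the sexes within each collection. It may not apply to detached legs, far larger insects, or specimens that were frozen, kept in ethanol or dried fast.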